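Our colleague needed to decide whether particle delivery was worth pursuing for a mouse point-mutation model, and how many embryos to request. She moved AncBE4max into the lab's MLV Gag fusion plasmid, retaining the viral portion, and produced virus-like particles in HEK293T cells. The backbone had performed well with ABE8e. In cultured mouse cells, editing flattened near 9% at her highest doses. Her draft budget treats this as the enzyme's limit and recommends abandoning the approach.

On review, the decision is premature, because her figure describes one formulation that may contain too little editor. Native Gag codons can hold back production of the whole Gag-editor protein. A rapid enzyme such as ABE8e may tolerate that shortage. Nor does a flat dose curve prove an enzyme limit, since the helper assembles particles without cargo and poorly filled particles could exhaust uptake capacity.

The most useful next purchase is a Gag segment optimized for human codons, encoding exactly the same amino acids. Human is the right choice because the producer cells make the protein. She should put it into the fusion while retaining the editor sequence, tag, protease site, and export and localization signals. The Gag-Pol helper needs no change.

She should then produce both constructs in parallel, starting each 75 cm² flask with 3,375 ng helper, 1,125 ng fusion, 4,400 ng guide and 400 ng envelope plasmid. Cas9 and p30 ELISAs will show whether editor per capsid has increased. Particle number is approximately 0.2 × p30 molecules / 1,800, taking a fifth of p30 as particle-associated and 1,800 copies per particle. Two dose curves should follow, then a matched-dose comparison paired by site, covering her target and several others.

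A joint rise in cargo and editing would show that her draft rested on a supply limit. No cargo gain would call for checking fusion expression and titrating its ratio to helper. A cargo gain alone would point toward guide loading, release, uracil repair or deaminase activity.

Severalfold improvement is possible and could reverse her recommendation, although smaller gains are more likely and the evidence is thin. Embryo editing may remain around a tenth or less even after recoding. She should therefore base the final request on a small embryo pilot with the better formulation.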